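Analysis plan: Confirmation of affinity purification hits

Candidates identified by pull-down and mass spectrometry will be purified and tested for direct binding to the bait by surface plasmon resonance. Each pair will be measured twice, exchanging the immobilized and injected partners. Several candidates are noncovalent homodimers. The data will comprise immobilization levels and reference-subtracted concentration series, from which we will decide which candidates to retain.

Homodimers negative both ways will be retested as monomers, since neither orientation exposes a site between subunits. Sparsely amine-coupled candidate will receive 10 mM glycine for 30–60 seconds, at the mildest effective pH from 3 down to 2. We will require the immobilized response to halve in running buffer before reinjecting bait. Specific, concentration-dependent binders will be retained, verified monomers that fail will be rejected, and surfaces without verified dissociation will be scored unresolved. Because precedent is limited to one pair, unrelated analytes and an unrelated acid-treated surface will test specificity.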